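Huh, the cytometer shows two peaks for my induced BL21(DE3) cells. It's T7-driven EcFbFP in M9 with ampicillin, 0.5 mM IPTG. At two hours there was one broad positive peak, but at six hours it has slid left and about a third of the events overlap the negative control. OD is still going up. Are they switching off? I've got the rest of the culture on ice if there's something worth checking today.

More likely, cells that don't express are taking over. Strong T7 induction nearly stops producers growing, while beta-lactamase clears the ampicillin, so cells that have lost the plasmid or reduced their expression keep dividing and dilute their EcFbFP. That fits the rising OD. The other main candidate is damaged cells leaking reporter or flavin, with their debris adding negative events.

The best thing to do today is plate the culture. Spread 100 µL of the 10,000-fold and 100,000-fold dilutions on plain LB, ampicillin, and ampicillin plus 1 mM IPTG. Far fewer colonies on ampicillin than on LB means plasmid loss. Healthy producers generally can't form colonies on IPTG, so many colonies on ampicillin plus IPTG suggests mutants with reduced T7 expression. Induced producers plate poorly, so don't expect the percentages to match the cytometer.

For a clue this afternoon, rerun an aliquot with propidium iodide, using heat-killed cells as a positive control and your two-hour settings. Dim events that stain are damaged cells, while unstained ones with normal scatter favor takeover. Check whether forward scatter fell too, since smaller cells could explain some of the leftward slide. Freeze a pellet as well. If the plates and staining look fine, a gel of soluble and insoluble fractions will show whether the protein is aggregating.

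The reporter could also contribute to the slide, though it wouldn't readily explain two peaks. Strongly expressed EcFbFP can dim in M9 with the promoter still on, partly through degradation and possibly through flavin shortage. Compare with GFP in the same vector before reading the slide as switching off.

Next time, start from a fresh transformant, use 100 µg/mL carbenicillin, and keep 0.5% glucose in the starter to limit leaky expression. Spin the starter down and resuspend it in fresh medium to remove beta-lactamase. Induce around OD 0.5 with 0.1 mM IPTG at 25 to 30 °C, which also eases damage and aggregation, and sample hourly.

If the second peak persists, move to a kanamycin vector for plasmid loss, or C41(DE3) for toxicity. If you only need uniformly bright cells, simply harvesting at two to three hours may be enough.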